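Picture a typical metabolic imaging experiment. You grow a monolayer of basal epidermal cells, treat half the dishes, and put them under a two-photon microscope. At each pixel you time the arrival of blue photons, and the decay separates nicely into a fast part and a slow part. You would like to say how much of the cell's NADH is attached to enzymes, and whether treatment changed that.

Before you name that slow part, remember that a curve fit cannot identify a molecule. These cells make plenty of keratin long before they differentiate. It shines in the same color, from the same places, with a lifetime around 1.5 nanoseconds, so your software happily books it as bound NADH.

Your best defense is the laser. Stay between 720 and 750 nanometers, because from about 780 keratin rapidly takes over. Then challenge your interpretation. Step from 725 to 810, watching for a lifetime rise that keratin-free cells lack. Blot for keratin, and silence it if you can, since even short excitation leaves some behind.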